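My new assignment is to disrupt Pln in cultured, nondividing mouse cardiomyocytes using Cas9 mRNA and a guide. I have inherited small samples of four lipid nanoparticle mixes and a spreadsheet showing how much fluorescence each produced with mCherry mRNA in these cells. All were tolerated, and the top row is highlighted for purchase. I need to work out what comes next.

First I will load all four mixes with Cas9 mRNA and the same modified guide, 1:1 by mass, and compare editing. Success with one short transcript may not carry over to a long one plus a guide, so even a far brighter mix could lose. The evidence is thin and comes from neurons, so my cells must settle it.

I will run triplicates at two matched doses, sequence at about two weeks, and take ratios of mean indel fractions, checking survival too. Purchasing waits until the winner repeats with fresh particles and cells.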